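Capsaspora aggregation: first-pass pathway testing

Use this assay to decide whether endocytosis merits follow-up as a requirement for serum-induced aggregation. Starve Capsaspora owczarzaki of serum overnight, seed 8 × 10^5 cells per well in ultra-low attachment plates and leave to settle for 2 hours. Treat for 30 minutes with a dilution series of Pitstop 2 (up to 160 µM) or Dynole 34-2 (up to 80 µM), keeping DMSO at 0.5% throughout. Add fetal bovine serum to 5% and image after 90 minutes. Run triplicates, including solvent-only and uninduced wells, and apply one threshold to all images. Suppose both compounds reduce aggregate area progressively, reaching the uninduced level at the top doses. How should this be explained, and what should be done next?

Let's begin with what the compounds share. Pitstop 2 is aimed at the clathrin terminal domain, while Dynole 34-2 is aimed at dynamin. They have different scaffolds and target different steps of endocytosis, yet both give a graded loss of aggregation. Constant DMSO excludes a solvent trend, and the uninduced wells tell us where complete inhibition lies. One economical explanation is that cells must internalise a serum component, or traffic their own membrane proteins, to aggregate.

We should weigh nonspecific chemistry seriously, because the top doses exceed those usually used on mammalian cells. Pitstop 2 has effects beyond clathrin, and Dynole 34-2 is a lipophilic amine that can disturb membranes. Either could impair the living, motile cells that aggregation needs. To remove our lead altogether, though, side effects would have to account for both curves, including their lower portions. That is possible, especially if inhibition appears only near the top, but agreement between two chemotypes makes endocytosis worth testing. Serum binding also lowers free drug during induction, so nominal doses overstate that exposure. This uncertainty prevents us from claiming proof, but it does not overturn a first-pass decision.

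We should therefore read the result as provisional support for an endocytic requirement and follow it up. First, we repeat the series alongside the inactive analogues, the Pitstop 2 negative control and Dynole 31-2, checking viability and recovery after washout. We then measure uptake of a fluorescent cargo, such as labelled LDL, under the same conditions. If uptake and aggregation fall together in healthy cells while the analogues do little, the explanation becomes much stronger and justifies genetic tests. If the analogues inhibit equally well, or aggregation fails only when cells are damaged, we should stop treating these compounds as evidence for the pathway.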